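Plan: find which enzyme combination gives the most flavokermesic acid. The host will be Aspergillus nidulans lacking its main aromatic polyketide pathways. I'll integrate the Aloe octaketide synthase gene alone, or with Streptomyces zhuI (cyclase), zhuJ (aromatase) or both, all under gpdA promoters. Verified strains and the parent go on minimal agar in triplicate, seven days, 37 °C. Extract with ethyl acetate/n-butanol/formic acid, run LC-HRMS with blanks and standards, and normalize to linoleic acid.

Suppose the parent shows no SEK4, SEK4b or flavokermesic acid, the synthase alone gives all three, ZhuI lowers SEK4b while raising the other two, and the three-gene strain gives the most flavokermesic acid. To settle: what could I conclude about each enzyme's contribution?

If this comparison misled despite clean blanks, matching standards and a negative parent, the likeliest unseen step would lie between the octaketide chain and the measured product. The parent makes no such chain, so it cannot reveal host enzymes that act on one. Flavokermesic acid in the synthase-only strain could therefore owe its ring closures and oxidation to spontaneous chemistry or to the host. Some such contribution is very likely, since the synthase does not supply the quinone oxidation. That background is shared by all the strains, however, so it limits claims about mechanism without undoing the comparison.

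A second possibility is that the strains differ in overall output or in the normalizer, because a shared promoter does not guarantee equal expression and linoleic acid varies with growth and development. Either would tend to scale all the products together. Neither readily explains SEK4b falling while SEK4 rises in the same extract, since linoleic acid cancels from their ratio. A narrow lead for the three-gene strain would be more vulnerable, but an increased ratio of flavokermesic acid to SEK4 in the existing data would answer that concern.

The pattern also fits the chemistry. SEK4 and flavokermesic acid share a C7–C12 first ring closure, whereas SEK4b arises through C10–C15 closure. Directing the first ring should thus raise the former two at the expense of the third.

The supported conclusion is that the synthase supplies the octaketide and is sufficient, in this host, for some flavokermesic acid. ZhuI steers folding towards C7–C12 closure. ZhuJ adds yield when ZhuI is present, consistent with promoting the second ring closure before the intermediate is lost as SEK4, while any independent effect must be read from the synthase-plus-ZhuJ strain. Neither Zhu enzyme is essential, and the three-gene combination is the best producer under these conditions.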